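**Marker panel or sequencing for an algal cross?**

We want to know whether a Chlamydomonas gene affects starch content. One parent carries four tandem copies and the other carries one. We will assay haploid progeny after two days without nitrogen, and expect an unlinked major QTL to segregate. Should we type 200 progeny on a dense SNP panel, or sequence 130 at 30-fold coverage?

**Best answer**

The SNP calls would let neighbouring sequence stand in for the length of a repeat. But repeats can contract or expand within one cross without altering their neighbours. I can't say that your algal array does, but if it sheds copies, the panel will label low-dosage progeny as amplified. That dilutes the contrast and could make you dismiss a real starch gene.

Choose sequencing, because it lets you measure dosage in every phenotyped offspring. Take DNA from the assayed cultures, and divide mean deduplicated depth across the repeat unit by depth in its single-copy flanks. Plot these counts by haplotype to see whether they still match the parents. Then regress starch on measured copies within each major-QTL genotype, reporting both slopes with confidence intervals.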